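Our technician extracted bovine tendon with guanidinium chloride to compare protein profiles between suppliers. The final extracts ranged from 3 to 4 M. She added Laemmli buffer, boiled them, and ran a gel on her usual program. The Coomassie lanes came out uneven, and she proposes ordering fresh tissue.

The solvent is the likelier culprit, because guanidinium drops SDS out of solution and impairs stacking. These same extracts may resolve without desalting. She should adjust each to 3 M before boiling in sample buffer, then electrophorese at 80 V until solids collect in the wells and the dye has penetrated the stacker. At that point she should switch off, wash out the wells, replace the running buffer, and continue. Performance with tendon is uncertain, so she should also run standards with and without guanidinium, far apart, to check for losses.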